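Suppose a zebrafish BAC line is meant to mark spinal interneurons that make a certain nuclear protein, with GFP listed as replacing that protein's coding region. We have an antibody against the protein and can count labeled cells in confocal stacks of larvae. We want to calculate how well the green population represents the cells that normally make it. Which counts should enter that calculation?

Most people would first divide the number of antibody-positive green cells by the number of green cells. To see what this measures, write a cell's antibody signal as S = aP + bR, assuming additive signals and subtracted background. Here P is native protein, R is reporter product, and a and b describe how strongly each is detected.

Reading S as evidence of P assumes b = 0. But a nominal replacement can retain an in-frame native fragment, producing a fusion that the antibody stains. This occurs in a mouse retinal BAC line, which is reason to check the fish. If bR exceeds the detection threshold, a green cell scores positive even when P = 0. The ratio can therefore reach one regardless of fidelity.

First examine that assumption. Sequence the junction using primers in the 5′ untranslated region and GFP, and compare retained residues with the immunogen. Stain transgenic and nontransgenic larvae together, omitting anti-GFP. To confirm recognition, express any fusion and plain GFP separately in other cells and stain both.

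Until then, construct a comparison that avoids bR.

1. Nontransgenic larvae have R = 0, so measure the native protein there.
2. Choose an independent cell-type marker, M, accounting for any other cell types it labels.
3. Stain M with native protein in nontransgenics, and M with GFP in age-matched transgenics.
4. With X as native protein or GFP, calculate composition, N(X+ and M+)/N(X+), and coverage, N(X+ and M+)/N(M+).
5. Compare both fractions at two or more stages, ideally spanning a change in native expression.

Assuming the transgene leaves these cell populations unchanged, a faithful reporter should give matching fractions. Different cells could also yield equal fractions, so this workable test supports only population agreement. Report composition and coverage, and withhold the direct overlap until the antibody is shown to ignore the reporter.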